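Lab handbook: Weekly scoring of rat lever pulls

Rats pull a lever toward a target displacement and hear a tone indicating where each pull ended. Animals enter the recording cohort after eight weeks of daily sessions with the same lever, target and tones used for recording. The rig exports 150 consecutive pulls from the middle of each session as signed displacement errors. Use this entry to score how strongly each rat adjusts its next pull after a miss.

1. Keep all 150 pulls. Restricting analysis to a late, stable window is necessary when animals are still learning an unfamiliar mapping, because large one-sided early errors lower the estimated rate. These rats have had eight weeks on this setup, so cutting pulls would merely waste data.
2. Fit e[t+1] − e[t] = b0 + b1·e[t] across the export, because this relates each adjustment to the preceding error, e[t].
3. Report −b1 and its confidence interval beside a shuffled-order value, because independent noise alone produces a rate near one.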